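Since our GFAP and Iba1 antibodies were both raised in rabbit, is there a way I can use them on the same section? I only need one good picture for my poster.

Yes, although for one picture I'd borrow or buy a chicken or goat GFAP antibody and keep your rabbit Iba1. Incubate them together overnight at 4°C, starting around 1:1000 for GFAP and 1:500 for Iba1, then use cross-adsorbed donkey secondaries at 1:500 for two hours at room temperature.

If you need to use both rabbit antibodies, there are three good routes:

- Direct labeling is simplest. Stain Iba1 with its secondary, wash, block with 5% normal rabbit serum for an hour, then add fluorophore-conjugated GFAP, which is abundant enough to manage without amplification. Chemical conjugation kits generally need antibody free of BSA and Tris.
- Fab blocking works if you can't conjugate. Finish Iba1, block with rabbit serum, then apply unconjugated anti-rabbit Fab at about 20 to 40 µg/mL before staining GFAP, washing between steps.
- Tyramide amplification suits mounted paraffin sections, especially if your lab already has the reagents. Develop Iba1, strip the antibodies in hot citrate buffer, then stain GFAP.

With Fab or tyramide, run one section without the GFAP primary but with its secondary. Microglia appearing in that channel mean the block or strip was incomplete. The real stain should show two distinct cell populations, and green with magenta will print well and suit colorblind viewers.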